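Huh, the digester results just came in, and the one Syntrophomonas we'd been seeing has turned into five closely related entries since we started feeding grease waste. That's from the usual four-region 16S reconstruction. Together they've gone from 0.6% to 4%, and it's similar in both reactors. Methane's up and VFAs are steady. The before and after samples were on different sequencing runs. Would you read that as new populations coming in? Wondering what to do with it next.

Not yet. I'd believe the rise, since Syntrophomonas degrades the fatty acids released from grease, and more methane with steady VFAs suggests healthy adaptation. But the five entries could easily be one or two populations with no exact database match, whose reads get divided among neighbouring references. Different read quality or trimming between runs could also cause that. So could PCR bias, since joint reconstruction fits read counts and can explain one region's surplus by adding references.

Denoise each region separately with DADA2, using identical trimming for both runs, and look at the Syntrophomonas variants. The same dominant variant before and after in every region points to artificial splitting. New variants in several regions, especially ones changing independently over time, support distinct populations. Variants in fixed ratios may just be different 16S copies within one genome.

If it looks like splitting, reconstruct each region alone with the same settings. One may give fewer candidates than the joint run, though that doesn't prove it right. Suspect bias if the extra references are predicted to amplify only where Syntrophomonas reads are in excess.

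If it's still unclear, resequence a few before and after extracts from both reactors together, adding the grease waste and a blank. That removes the run difference and checks the feed as a source. Shotgun metagenomics is the fallback if the identities really matter.

Meanwhile, sum the five and report a roughly sevenfold rise in relative abundance, noting the separate runs. There's no reason here to change the feeding, but freeze sludge weekly and watch for foaming or falling methane yield if you increase the grease.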